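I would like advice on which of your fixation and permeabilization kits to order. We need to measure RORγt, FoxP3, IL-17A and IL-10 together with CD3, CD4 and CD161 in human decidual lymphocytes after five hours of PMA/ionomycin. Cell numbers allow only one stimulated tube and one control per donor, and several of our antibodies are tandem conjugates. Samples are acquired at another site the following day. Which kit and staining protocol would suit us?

Order the FoxP3/transcription factor fixation and permeabilization buffer set, and stain all four intracellular targets together. Standard formaldehyde/saponin cytokine kits give poor FoxP3 and RORγt staining, whereas cytokines usually remain detectable in transcription factor buffers.

Stimulate with 50 ng/mL PMA and 1 µg/mL ionomycin, adding brefeldin A to both tubes for the last four hours. Apply a fixable viability dye and Fc block, then stain CD3 for 20 minutes. Fix for 30 to 45 minutes at 4°C, wash twice in permeabilization buffer, and stain intracellularly for 45 minutes at room temperature. Include CD4 here, using a fixation-tolerant clone such as SK3, because PMA internalizes it. Add CD161 (clone DX12) here too, in both tubes, and report it as surface plus intracellular. PMA/ionomycin can lower surface CD161, apparently by internalization, so surface staining risks undercounting positive cells.

Wash twice and ship in ordinary staining buffer, cold and dark. Tandems generally tolerate this, but avoid methanol and overnight storage in fixative. Send identically treated compensation controls made with the same antibodies.

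IL-10 is the signal most likely to suffer, so give it PE or APC. Before using decidua, compare the protocol with a cytokine kit on PBMCs, which can also supply your FMOs. If IL-10 drops substantially, try a brief prefixation in 1 to 2% formaldehyde, checking that FoxP3 still resolves. CD161 loss and recovery are uncertain in CD4 cells at five hours, so also compare staining it before fixation and after permeabilization on stimulated and unstimulated PBMCs.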